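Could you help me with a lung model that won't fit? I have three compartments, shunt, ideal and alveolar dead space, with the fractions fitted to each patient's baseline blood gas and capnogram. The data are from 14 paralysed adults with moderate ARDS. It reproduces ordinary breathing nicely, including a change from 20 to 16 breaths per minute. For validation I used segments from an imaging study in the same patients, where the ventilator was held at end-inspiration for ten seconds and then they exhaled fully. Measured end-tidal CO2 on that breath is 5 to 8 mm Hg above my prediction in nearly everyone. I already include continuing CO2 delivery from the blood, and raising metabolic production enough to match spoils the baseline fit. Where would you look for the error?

I'd look first at the fixed dead-space compartment. Even in moderate ARDS, a ten-second hold and long exhalation can close the whole arterial to end-tidal gap, while yours keeps diluting the breath. Check whether your measured values sit near or just above baseline PaCO2.

Much of that compartment probably represents high V/Q lung that still has some perfusion. Given ten seconds, those units accumulate CO2 and mix with neighbouring gas, and collapsed units may reopen. Give it a small blood flow, its own gas volume and time-dependent mixing, leaving metabolic production fixed.

The full exhalation probably contributes too, as it samples slow, CO2-rich units that tidal breaths miss. The share of each is uncertain, so plot that breath's CO2 against expired volume. Excess already present at normal tidal volume points to the hold. If more appears beyond that, add a slowly emptying compartment.

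Also check that your alveolar volume suits ARDS, since an oversized one blunts the rise while barely affecting baseline. Refit using some patients' holds, and validate on the rest.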